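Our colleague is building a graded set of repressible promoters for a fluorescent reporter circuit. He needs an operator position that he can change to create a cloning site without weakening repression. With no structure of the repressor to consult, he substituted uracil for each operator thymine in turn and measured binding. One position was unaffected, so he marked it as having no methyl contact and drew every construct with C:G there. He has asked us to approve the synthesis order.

Most people would start with the same uracil scan, but it cannot show that this position is free to change. A repressor may accommodate uracil by distorting the DNA and recouping the methyl's energy, yet bind poorly to C:G. Every promoter could then leak. Such masking has little documentation, but testing for it costs less than rebuilding the set.

Before ordering, he should measure replicate affinities for T:A, U:A, C:G and 5-methyl-C:G in duplexes about 60 base pairs long. The key quantity is RT ln[Kd(C)/Kd(5-methyl-C)], with RT at 0.59 kcal/mol for 25 °C. He should also compare DNase I patterns of the end-labeled thymine, uracil and methylcytosine versions, first alone and then saturated with repressor. A uracil-specific change that requires protein would show that his scan measured an altered complex.

If cytosine weakens binding and methylation restores it with a normal footprint, methyl recognition is supported and the thymine should stay. If both cytosine versions fail, the methyl's role remains open, but the cloning site must still move. We can approve the design if plain C:G retains normal specific binding.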